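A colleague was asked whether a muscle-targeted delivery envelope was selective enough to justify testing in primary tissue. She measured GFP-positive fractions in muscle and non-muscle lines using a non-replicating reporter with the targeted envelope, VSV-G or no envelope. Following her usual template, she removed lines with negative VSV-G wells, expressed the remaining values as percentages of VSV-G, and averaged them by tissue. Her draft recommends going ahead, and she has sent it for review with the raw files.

The selectivity claim needs reanalysis, beginning with the deleted lines. A non-muscle line could exclude VSV-G yet readily admit the targeted envelope, so the filter may have erased the off-target delivery she was looking for. The percentages can also flatter the result, since a muscle line with fivefold poorer VSV-G entry gains a fivefold higher score.

She should compare every envelope with each line's replicate, dose-matched envelope-free wells. Any reproducible positive, including one from the targeted envelope alone, shows that the line can report entry and belongs in the analysis. Such lone positives deserve confirmation by receptor knockdown or antibody blocking. Lines that remain wholly negative at a later reading are unresolved and provide no evidence of selectivity.

Using unsaturated wells with equal cell numbers, she can transform each positive fraction p into m = −ln(1 − p), then compute T = (m − m_background)/v for stock volume v. One suggested comparison is log10(T_line/T_reference), with the same stock on a susceptible muscle line. VSV-G should appear separately, and undetected entry as upper bounds. The recommendation stands only if the preference for muscle survives these corrections.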